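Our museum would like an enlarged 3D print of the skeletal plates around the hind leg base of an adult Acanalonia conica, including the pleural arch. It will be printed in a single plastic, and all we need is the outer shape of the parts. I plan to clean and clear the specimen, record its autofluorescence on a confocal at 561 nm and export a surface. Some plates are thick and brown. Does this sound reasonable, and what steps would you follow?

Your plan is sound. Autofluorescence causes trouble in adult planthopper arches when someone takes the blue signal at 405 nm to be resilin, since chitinous cuticle also emits blue there. Mapping resilin calls for an Acridine Orange stain. Your print needs only the shape of the plates and makes no claim about what they contain, so you need no stain. Excitation at 561 nm is also a good choice for cuticle alone, because pigment and thickness affect it less.

1. Dissect out the region with the plates still joined, and photograph it under a stereomicroscope as a guide to their arrangement.
2. Remove the muscle so that it does not become part of the surface. Five hours at 37°C in 0.5 mg/ml hyaluronidase/trypsin works. Rinse away the loosened tissue.
3. Dehydrate the piece in ethanol and mount it in methyl salicylate. Support the coverslip with spacers so that the plates keep their curvature.
4. Excite at 561 nm and collect a broad band on the longer-wavelength side of the laser line. Set the power and gain so that thin edges are visible while bright areas remain unsaturated.
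5. Take a stack through the full depth, with steps fine enough to capture the smallest ridge you want to print. If the specimen is wider than the field, collect overlapping tiles and stitch them.
6. Threshold the cuticle against the empty mountant, delete loose debris and generate a surface using the correct voxel dimensions.
7. Compare the surface with your dissection photograph, fill internal cavities, and thicken any parts that would be too fragile in plastic.

Scale all three axes by the same factor so that the proportions are preserved, and describe the exhibit as a model of the cuticular skeleton. Book the 561 nm session and scan the specimen unstained.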